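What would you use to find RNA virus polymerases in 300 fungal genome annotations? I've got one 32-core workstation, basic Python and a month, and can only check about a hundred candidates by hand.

I'd use HMMER's hmmsearch with the RdRp-Scan profiles, which should get through 300 proteomes within a day. NeoRdRp is a broader alternative, but needs more filtering.

- Search at 1e-5, fixing -Z to the total protein count, and spike in known mycovirus polymerases and reverse transcriptases as controls.
- Scan hits against Pfam and drop those that match reverse transcriptases better than their RdRp-Scan profile, as retrotransposons will be your main false positives. Don't take matches to Pfam's RdRp models PF05919 or PF00680 as confirmation, since their source alignments have included reverse transcriptases.
- Check the remainder with Palmscan and BLASTP, then cluster at 90% identity with MMseqs2.
- Inspect about 80 strong representatives and 20 borderline ones for motifs A, B and C and flanking host genes.

Annotations mostly reveal integrated copies and miss decayed ones, so spend spare time running tblastn on the assemblies, including mitochondrial contigs with genetic code 4. For active infections, you'll need RNA-seq data.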